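Anyone assaying an iron-dependent enzyme would assume that spare iron can only help. If the product contains a fragile oxygen–oxygen bond, however, the supplement can replace it with an isomer of equal mass, probably through cleavage and rearrangement. The transferable idea is that a preparation can remodel the very thing it is meant to deliver.

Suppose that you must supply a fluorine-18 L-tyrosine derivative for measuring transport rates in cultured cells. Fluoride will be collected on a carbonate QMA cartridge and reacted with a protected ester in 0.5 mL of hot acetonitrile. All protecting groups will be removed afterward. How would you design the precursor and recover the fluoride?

Notice that a susceptible product shares its vessel with an active helper, which may turn it into something easily confused with it.

| Part | Enzyme assay | Radiolabeling |
|---|---|---|
| Probable agent | Free iron | Base from eluent or resin |
| Weak point | Oxygen–oxygen bond | Alpha proton |
| Unwanted form | Rearranged isomer | D enantiomer |
| Mistake | Wrong enzyme function | Mixture's uptake credited to L |

The remedies differ. Iron can be left out, whereas even a neutral eluent releases base from this resin. Learn these particulars, bearing in mind that the ranking is only a guide.

- Choose protection first. Expect near racemization with an N-Boc methyl ester, even using tosylate, and roughly 70–80% ee with an N-Boc tert-butyl ester. Prefer N-trityl with tert-butyl, which can exceed 99%.
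- Rinse the cartridge with 2 mL of water. Bicarbonate conditioning makes a tosylate eluate more basic.
- Trap the fluoride, wash with anhydrous methanol, and elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
- Dry, label, and compare starting and final ee by chiral HPLC.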